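An ingredient included only to support an experiment can steer it, because weak effects add up when it is present in great excess.

Ammonium acetate lets proteins be sprayed into a mass spectrometer. Yet when enzymes build iron-sulfur clusters in it, assembly slows while the spectra look clean. Acetate may compete for iron or for an enzyme site.

The detergent CHAPS keeps proteins soluble. Yet a protein can melt at a much lower temperature in a buffer containing it, probably because detergent binds the greasy surfaces exposed by unfolding. Both helpers appear to join the process being measured.

Exercise.

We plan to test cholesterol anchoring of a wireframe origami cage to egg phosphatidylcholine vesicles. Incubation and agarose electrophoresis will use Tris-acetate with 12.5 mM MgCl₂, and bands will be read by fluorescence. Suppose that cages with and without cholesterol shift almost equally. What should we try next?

Solution. Magnesium, like the acetate and detergent, is abundant and never varied. With flat origami and DOPC/DOPE vesicles, it can bridge DNA to headgroups. Similar sticking here could hide a working anchor and prompt a needless redesign. That is a suspicion, since this cage and lipid differ and results are mixed between laboratories.

Try removing magnesium from cages, vesicles, gel and running buffer, instead of opposing it with added salt. The cage still needs a stabiliser, so wash it five times on a centrifugal filter into 50 mM HEPES, 500 mM NaCl, pH 7.6, and inspect its shape by microscopy. Prepare vesicles to match, and run in magnesium-free 0.5× TAE on ice. If bridging was responsible, bare cages should now stay unshifted even at 500 µM lipid.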